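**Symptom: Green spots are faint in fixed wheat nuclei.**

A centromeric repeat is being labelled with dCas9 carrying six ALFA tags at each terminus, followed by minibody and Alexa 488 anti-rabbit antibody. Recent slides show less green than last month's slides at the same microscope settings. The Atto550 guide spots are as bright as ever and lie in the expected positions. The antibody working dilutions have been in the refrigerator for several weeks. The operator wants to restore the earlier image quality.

**Likely cause.** The antibody reagents have probably deteriorated, and routine immunostaining checks are the right response.

Faint green over good red can call for a new construct when dCas9 carries too few tags. Under two-layer detection, for example, three per terminus yields roughly half the signal of six per terminus. This protein already has six at each end, so a shortage of tags is not the cause. Leave it alone, since twelve at each end would be expected to reduce labelling and add background. The unchanged red spots also indicate that the complex still binds DNA.

**Remedy.** Work through the detection steps in order.

1. Prepare fresh dilutions of both antibodies from properly stored stocks.
2. Take several slides through binding, washing, post-fixation and blocking as usual. Include one without guide.
3. Cover the nuclei with minibody at 1:500 in 1% BSA/PBS, and hold them at 37°C for one hour in a humid chamber. Do not let them dry.
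4. Wash with PBS for five minutes, three times over.
5. Stain with the secondary at 1:100 for one hour at 37°C in the dark. Treat one extra slide with the old dilutions of both antibodies for comparison.
6. Wash once more, then dehydrate, air-dry and mount with DAPI.
7. Photograph all slides at identical settings. For 25 to 50 nuclei per condition, compute (green foci − green background) / (red foci − red background), using nuclear areas clear of foci as background. Note the absolute intensities too.

**Interpretation.** If the fresh dilutions restore the green signal, discard the old ones. If they do not, replace each antibody stock in turn and check the green illumination with a reference slide. The stated dilutions are workable but not proven optimal, so titrate any new lot and choose the concentration that gives clear spots while the no-guide slide stays dark.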